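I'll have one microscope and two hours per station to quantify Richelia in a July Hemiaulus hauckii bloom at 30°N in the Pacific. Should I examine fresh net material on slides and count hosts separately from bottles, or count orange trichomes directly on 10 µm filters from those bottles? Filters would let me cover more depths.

Your second option stakes everything on one signal, and targets in a form that doesn't give that signal look absent. An antibody against the enzyme PTEN can largely miss one oxidised form, probably because its binding site is masked, so oxidation reads low. With orange light as your antibody, you could report empty hosts at every depth.

Take the first option. In these blooms Richelia can fluoresce only red and be hidden on filters, even with over 99% of hosts colonised. Intact cells don't all reveal it either, so count live hosts on glass, crush them gently and separate the contents. Use optics that pass red, and score trichomes by their terminal heterocysts. Then multiply mean heterocysts per host scored by hosts per litre from your bottles, stating that you assume the tow ratio holds at each depth.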